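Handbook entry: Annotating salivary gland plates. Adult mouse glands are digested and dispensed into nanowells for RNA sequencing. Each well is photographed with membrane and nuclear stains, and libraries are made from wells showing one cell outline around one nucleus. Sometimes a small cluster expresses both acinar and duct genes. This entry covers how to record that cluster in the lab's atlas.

1. Check how the cells were isolated. In droplet runs, epithelial neighbors that stay attached can raise estimated doublet rates to roughly 30%, even after sorting, so mixed clusters need testing against a synthetic average of their parents. Here, imaging has already excluded attached pairs, so proceed normally.
2. Run the usual ambient RNA and cell cycle checks, because both can blur identities.
3. Find markers and record the cluster as co-expressing cells, because each library represents one verified cell.
4. Reserve the word "progenitor" until lineage tracing supports it, because expression cannot establish fate.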